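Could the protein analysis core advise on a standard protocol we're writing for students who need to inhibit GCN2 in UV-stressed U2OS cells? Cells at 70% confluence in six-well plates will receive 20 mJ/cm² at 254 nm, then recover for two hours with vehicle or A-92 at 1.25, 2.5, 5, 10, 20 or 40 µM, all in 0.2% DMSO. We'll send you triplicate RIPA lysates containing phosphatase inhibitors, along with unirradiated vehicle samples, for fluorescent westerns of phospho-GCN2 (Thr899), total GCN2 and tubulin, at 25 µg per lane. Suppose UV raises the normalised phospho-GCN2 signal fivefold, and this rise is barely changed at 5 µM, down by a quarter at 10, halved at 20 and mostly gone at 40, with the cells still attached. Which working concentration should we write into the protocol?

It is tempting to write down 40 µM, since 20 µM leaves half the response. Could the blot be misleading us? With matched DMSO and normalisation to total GCN2, the curve is probably accurate, but does it measure what the students need to block? GCN2 signals by phosphorylating eIF2α. Each band reflects its own balance between phosphate addition and removal, so half the Thr899 signal need not mean half the output. Chasing that band to 40 µM also risks stressing the cells, which attachment would not reveal.

Logic takes us as far as measuring the substrate, without telling us which band responds first. For that we depend on the small amount of experimental evidence on the drug. A-92 can block eIF2α phosphorylation at about 5 µM with autophosphorylation largely intact, whereas tens of micromolar can themselves raise phospho-eIF2α. Results are mixed between laboratories, so we should verify this locally before giving students a number.

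We should probe the lysates from every dose for phospho-eIF2α (Ser51) and total eIF2α, adding unirradiated cells given the same series for two hours. Our working concentration will be the lowest that prevents the UV-induced increase in their ratio while leaving the unirradiated baseline unraised. It may well be near 5 µM, and a persistent Thr899 band would be no reason to go higher.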